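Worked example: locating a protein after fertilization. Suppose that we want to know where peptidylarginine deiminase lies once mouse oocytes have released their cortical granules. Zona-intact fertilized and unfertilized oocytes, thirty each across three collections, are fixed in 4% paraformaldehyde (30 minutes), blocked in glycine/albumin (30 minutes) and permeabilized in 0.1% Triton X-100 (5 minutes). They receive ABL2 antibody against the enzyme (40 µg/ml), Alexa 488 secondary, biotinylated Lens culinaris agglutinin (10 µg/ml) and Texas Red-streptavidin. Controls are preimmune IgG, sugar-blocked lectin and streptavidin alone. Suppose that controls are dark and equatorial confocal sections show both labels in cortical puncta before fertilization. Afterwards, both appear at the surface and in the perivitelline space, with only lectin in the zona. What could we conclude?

My first question is whether Triton could have created this pattern. To do so, it would have to move enzyme out of the cell and deposit it in the perivitelline space only in fertilized oocytes. But thirty minutes of paraformaldehyde crosslinks the protein before the brief, mild detergent step, and identically treated unfertilized oocytes keep their puncta. Some extraction is possible, but wholesale relocation is unlikely.

I also wonder whether permeabilization reveals enzyme just beneath the membrane, which confocal imaging cannot distinguish from enzyme just outside it. That could contribute to the surface rim, but it cannot explain label out in the perivitelline space. I would need unpermeabilized staining only to establish which side of the membrane the rim occupies.

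With the controls dark and the lectin showing the expected granule discharge, I conclude that the enzyme recognized by ABL2 behaves as a cortical granule protein. It is released after fertilization and remains at the oocyte surface and in the perivitelline space. Unlike some lectin-binding granule material, it does not detectably accumulate in the zona, although these images cannot exclude transient passage through it or tell me whether the enzyme is active.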